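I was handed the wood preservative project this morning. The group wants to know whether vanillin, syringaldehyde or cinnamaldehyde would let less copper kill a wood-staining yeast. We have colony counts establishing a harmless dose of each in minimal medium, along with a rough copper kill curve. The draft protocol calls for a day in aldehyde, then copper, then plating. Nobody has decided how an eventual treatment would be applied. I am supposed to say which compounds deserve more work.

The draft assumes that an early dose can only help weaken the cells. I cannot rely on that. With *Mycobacterium tuberculosis*, a day's lead makes para-hydroxybenzaldehyde a copper sensitizer, while methylglyoxal works when given alongside the metal. Swap those timings and each seems to protect. That is thin evidence from two compounds in a bacterium, with no established explanation, so I cannot predict my yeast's response. Even a common target would not guarantee a common schedule.

I will therefore split each culture, giving one half its aldehyde 24 hours early and the other half its aldehyde with the copper. Both halves need their own untreated and single-agent wells, held equally long in medium. Every run gets a copper series, and I will plate from neat suspension down to 10⁻⁶ in case survival rises.

My score for each timing and dose will be log10(both agents / aldehyde alone) − log10(copper alone / untreated). Below zero is sensitization, and above zero is protection. Empty plates give only bounds. I will reject a compound only after both timings fail in independent repeats.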